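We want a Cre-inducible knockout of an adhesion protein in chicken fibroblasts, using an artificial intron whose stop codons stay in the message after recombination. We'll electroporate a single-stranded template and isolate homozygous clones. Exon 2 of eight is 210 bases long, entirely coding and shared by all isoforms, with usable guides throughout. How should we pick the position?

Wherever you put it, you'll be adding a splice donor with native exons downstream. Splicing can connect such a donor to the next of those exons, removing all that lies between.

For you, that means losing the stops and the tail of exon 2. If the frame survives, your supposed knockout might still adhere normally. An affected mouse allele can lose that tail from some transcripts before Cre and essentially all afterwards. Findings elsewhere are mixed and the rate across genes is unknown, so in chicken it's a suspicion to check.

Count from each candidate position to the exon's end and reject multiples of three. Leaving 101 bases would qualify, whereas 102 would not. Confirm that joining the upstream part to exon 3 creates an early stop. Then quantify the junction between the tail and exon 3 in parental, unrecombined and recombined cells. A distant assay can look normal, so run both, and take a greater drop at the local junction as evidence for skipping.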